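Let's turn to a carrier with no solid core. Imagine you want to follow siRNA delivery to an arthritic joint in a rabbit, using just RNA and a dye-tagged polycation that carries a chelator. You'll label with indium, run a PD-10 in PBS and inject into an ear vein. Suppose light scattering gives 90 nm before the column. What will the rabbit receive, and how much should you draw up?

You can't say yet. Related complexes on one PEG-coated iron oxide platform, labeled with nonradioactive indium, enter that column at about 100 nm and leave with micron-sized aggregates alongside. Inject aggregates and you risk catching them in the lungs.

So rehearse with cold indium. Desalt half, keep half in labeling buffer, and size both unfiltered, equally diluted and equally old. Big particles only in the desalted half? Then desalting made them. Provided your main peak is well under the pore size, put the pool through a sterile 0.22 µm filter. Measure the filtrate against fluorescent standards of your particles, since the stock value no longer applies. Your volume is dose per kilogram times rabbit mass, over measured concentration.

Is this sure to work? For those iron oxide complexes, you can count on the filter removing the large population with about 80% recovery. Your coreless particles might not aggregate or filter in the same way, so there it is worth trying, with another size reading afterward. Filter if the large peak appears, and dose from whichever final solution you have shown to be free of it.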